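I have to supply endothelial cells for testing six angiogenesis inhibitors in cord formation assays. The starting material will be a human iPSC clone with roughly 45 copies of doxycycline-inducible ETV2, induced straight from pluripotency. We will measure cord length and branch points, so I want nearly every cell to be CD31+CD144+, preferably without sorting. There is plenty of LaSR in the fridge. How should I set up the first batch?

I should try inducing in plain DMEM/F12 before committing to LaSR. With a clone like this, plain medium can give upwards of nine endothelial cells in ten, while LaSR can leave only about a third. Not every lab gets the same outcome, so I'll run DMEM/F12, DMEM/F12 with insulin, and LaSR side by side.

All three get nearly confluent cells on Matrigel and 1 µg/mL doxycycline for three days. Then I'll record the CD31+CD144+ percentage and the number of those cells per cell seeded. I should expect counts to drop in plain medium, and I can rebuild them afterward on collagen IV in hECSR.

Why would a poorer medium give a cleaner culture? Insulin, added by itself, lowers purity. It may not account for the whole gap, though, since mTeSR contains it and does reasonably well. Whether plain medium converts more cells or starves the unconverted ones is still an open question.

If DMEM/F12 is purer and leaves enough cells for all six inhibitors, I'll make the batch in it. Otherwise I'll use LaSR and sort.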